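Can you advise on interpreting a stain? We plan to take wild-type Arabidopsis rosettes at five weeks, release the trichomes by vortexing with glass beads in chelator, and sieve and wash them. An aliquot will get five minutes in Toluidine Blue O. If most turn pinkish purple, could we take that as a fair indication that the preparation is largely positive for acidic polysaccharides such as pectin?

With any quick treatment of whole cells, I ask whether the reagent can get in, since restricted entry makes a response look smaller than it is. A fat-soluble inhibitor, for instance, can seem weak against a protein set in certain artificial membranes, possibly because it barely penetrates them. The trichome version affects cells released by gentle stirring, whose unharmed walls probably hold the dye back. They look short of pectin unless given about an hour.

Yours will have been vortexed with beads, and Arabidopsis trichomes prepared that way mostly colour within five minutes. Your timing already suits your isolation method. Keep it, score the pinkish purple walls, and read the result as you propose.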